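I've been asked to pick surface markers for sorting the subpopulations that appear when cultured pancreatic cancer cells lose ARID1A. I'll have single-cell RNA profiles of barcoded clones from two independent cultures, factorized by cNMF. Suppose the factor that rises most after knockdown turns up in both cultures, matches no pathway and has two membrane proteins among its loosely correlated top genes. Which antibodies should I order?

Sorting assumes that the high-usage cells share a state, so I need to settle that first. In ARID1A-depleted pancreatic cancer cultures, a factor like this recurs and captures nonrandom differences, yet its top cells are less alike than those of coherent programs. Its genes stay weakly coexpressed even at peak usage. Two top-ranked genes therefore don't define a population, but deleting the factor would lose real biology.

I'll normalize usage to sum to one per cell and take each factor's top 20 genes and top 5% of usage-positive cells. From 200 samples of up to 100 cells, I'll get median cell-cell and gene-gene Pearson correlations. I'll also Spearman-correlate clones' median usage with their transcriptional dispersion.

Then I'll independently shuffle 1,500 variable genes plus the factor's top 50 across cells, refit the same number of factors 30 times and score them identically, keeping the observed dispersions. I expect lower similarity than the null and probably a modest link to dispersion, and I'll look for both in the second culture.

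On that result, I'll keep the factor as a continuous score and order antibodies only for the coherent programs.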